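A process that is nominally switched off may only be turned down, and its remnant can sustain a response.

Cells with disabling mutations in their ORAI calcium channels can show no calcium entry in a standard assay, yet keep producing calcium spikes. An undetected trickle probably refills their stores, making the spikes look independent of the channels.

Software set to erase the natural variation in a speaker's vowels can still deliver much of it to the headphones, probably through tracking and filtering errors. Speakers who go on correcting their vowels then seem not to need hearing.

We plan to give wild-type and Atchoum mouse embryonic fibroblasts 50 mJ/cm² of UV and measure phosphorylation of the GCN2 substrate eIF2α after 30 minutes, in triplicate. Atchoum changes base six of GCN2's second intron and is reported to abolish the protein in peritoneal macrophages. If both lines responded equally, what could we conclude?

Again, a small intervention stands in for removal. The mechanisms differ, but the inferences line up.

| Case | Assumed zero | Remnant | Tempting conclusion |
|---|---|---|---|
| Calcium | Mutant channel | Probable influx | Channels are unnecessary |
| Speech | Software setting | Delivered variation | Hearing is unnecessary |
| Fibroblasts | Altered splice site | GCN2 protein | GCN2 is unnecessary |

Equal responses would show only that this allele makes no detectable difference. Atchoum fibroblasts retain GCN2 both before and after UV, probably because splicing is only impaired. Its activity is unestablished, so it cannot be excluded as the source of the response.

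Blot both lines beside validated exon 12 deletion fibroblasts, untreated and irradiated, using parallel membranes for total and phosphorylated GCN2. A band missing only from the deletion marks residual protein. Claim that the response can occur without GCN2 only if it survives in the deletion.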